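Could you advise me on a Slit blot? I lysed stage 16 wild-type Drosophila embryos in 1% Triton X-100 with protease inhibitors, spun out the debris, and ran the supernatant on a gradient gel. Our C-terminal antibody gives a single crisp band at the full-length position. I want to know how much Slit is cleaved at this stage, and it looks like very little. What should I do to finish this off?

That blot cannot tell you, because the fragment may never have reached the gel. For unknown reasons, some labs see it near 80 kDa without collagenase, whereas elsewhere it is scarce until collagenase exposes it near 40 kDa. Check both positions yourself, and probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage. Next, gently dissociate embryos, blot the medium, and compare cells with and without collagenase, blotting supernatants and pellets for possible matrix retention. Also extract your Triton-insoluble debris in hot SDS before blaming degradation or lack of cleavage.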